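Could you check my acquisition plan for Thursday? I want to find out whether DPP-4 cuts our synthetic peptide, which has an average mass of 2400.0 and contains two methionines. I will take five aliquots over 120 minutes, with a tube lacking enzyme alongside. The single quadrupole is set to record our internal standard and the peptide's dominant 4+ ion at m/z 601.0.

Add channels at m/z 605.0 and 609.0 for peptide carrying one and two extra oxygens, and scan the final aliquot for higher forms. These molecules are uncleaved and may approach half the total within two hours, so watching 601.0 alone could suggest digestion that never happened.

For each aliquot, sum the unmodified and oxidized peak areas, divide by the internal standard area, and express that ratio as a percentage of its starting value. Subtracting the enzyme-free tube is no substitute. The enzyme preparation may influence oxidation, although this is poorly characterized, so measure it in every sample.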